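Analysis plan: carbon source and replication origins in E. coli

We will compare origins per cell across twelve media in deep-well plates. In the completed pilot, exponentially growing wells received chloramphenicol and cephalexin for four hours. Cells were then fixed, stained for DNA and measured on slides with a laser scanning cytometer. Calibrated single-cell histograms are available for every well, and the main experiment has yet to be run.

Origin counts will come from new wells given rifampicin (300 µg/ml) plus cephalexin (36 µg/ml) for about four hours. Once peaks are resolved and stable, we will average chromosome number over cells.

Chloramphenicol allows initiation to continue longer, which can inflate counts by roughly a quarter despite clean peaks. Pilot values will therefore be reported separately as upper bounds, provided replication finished and division stopped.

Because reports conflict and the bias may depend on medium, we will split a culture in each medium between both treatments and report the ratio of means.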